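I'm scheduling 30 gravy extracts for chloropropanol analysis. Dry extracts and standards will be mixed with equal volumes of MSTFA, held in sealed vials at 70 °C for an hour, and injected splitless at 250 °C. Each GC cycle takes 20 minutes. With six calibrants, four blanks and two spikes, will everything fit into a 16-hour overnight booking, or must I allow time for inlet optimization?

Best answer: MSTFA and a very hot inlet do suggest a step pushed past its most productive setting, much as a cryogenic mill can grind root more coarsely at top speed, possibly through shortened strokes. When silylation happens inside the liner, high heat can reduce response, probably by driving off the reagent early. Reports are mixed, so people who co-inject should check temperatures around 100 °C.

That loss requires a reaction still unfinished at injection. Yours is completed during the hour in the vial, and the inlet only has to vaporize the derivatives. Use 250 °C and skip the optimization. Your 42 injections take 14 hours, so derivatize just before the booking starts and you will have two hours spare.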